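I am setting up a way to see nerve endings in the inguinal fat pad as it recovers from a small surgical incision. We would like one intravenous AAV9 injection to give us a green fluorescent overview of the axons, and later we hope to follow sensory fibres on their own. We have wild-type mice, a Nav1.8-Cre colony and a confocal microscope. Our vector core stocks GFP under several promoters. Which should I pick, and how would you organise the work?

Most people would reach for hSyn1, reasoning that a neuronal promoter will keep the fat cells dark. In this pad, however, systemic AAV9-hSyn1 tends to show just a few axons, leaving out those that stain for tyrosine hydroxylase (TH) or CGRP. You could mistake that for failed regrowth. It happens even though synapsin 1 is widespread in the local nerves, and boosting the signal with a GFP antibody does not solve it.

**Pick EF1α.** This is the choice that matters most. Both fibre types express from it, and it lights up fewer surrounding cells than CAG does.

**Establish the overview in uninjured mice.** Deliver AAV9-EF1α-GFP by the retro-orbital route at 1e12 vector genomes each, with saline in a control group to reveal the tissue's own fluorescence. Collect the pads after four weeks. Do not substitute AAV1 or AAV5, which barely reach these nerves from the blood.

**Identify fibres with antibodies.** Triple-label intact tissue for GFP, TH and CGRP, and restrict tracing to segments that do not overlap green cells. Some sensory neurons make TH, so that stain cannot by itself establish sympathetic identity.

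**Test coverage before any surgery.** Published experience is mixed and the supporting evidence is slight, so treat my recommendation as something to confirm. Ask how much of the TH network and how much of the CGRP network contains GFP, looking in turn at bundles, vessel walls and parenchyma. A missing class calls for another promoter or capsid, however tidy the images look.

**Use Cre for the sensory phase.** Stay with the ubiquitous promoter, make the reporter Cre-dependent and move to your Nav1.8-Cre colony. An injection of PHP.S directly into the pad, at about 3e11 vector genomes, keeps expression more local. Conservatively, expect it to mark about a third of the target axon area. Inject Cre-negative littermates too, and examine adipocytes for unwanted expression.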